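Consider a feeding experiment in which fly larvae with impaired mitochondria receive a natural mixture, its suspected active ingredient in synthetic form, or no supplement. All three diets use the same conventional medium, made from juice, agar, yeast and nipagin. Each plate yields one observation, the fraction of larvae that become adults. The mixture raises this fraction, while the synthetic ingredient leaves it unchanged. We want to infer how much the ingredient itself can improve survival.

Let S be baseline survival, B the ingredient's benefit, N the cost of nipagin, which can harm mitochondria, and M any extra cost of combining them. Controls yield S − N, and supplemented plates yield S − N + B − M. Subtraction leaves B − M, so zero need not mean inactivity. The mixture may escape M.

Without nipagin, the same subtraction gives B. The difference between these two differences gives M. Evidence for such masking covers only one mutant, so measure it before reformulating or rejecting the ingredient. Run all diets on both media, including healthy larvae to reveal toxicity.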